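This method is for bacterial 16S sequencing from plant tissue. Chloroplast-discriminating V5–V7 primers plus size selection leave over 90% host reads in surface-sterilized tomato galls, yet almost none in poplar and olive. In these galls, adding blocking oligos raises the bacterial share about twentyfold, though most reads remain host.

Host reads arise because the primers also amplify chloroplast and mitochondrial rRNA genes. Why primers and size selection suffice in some cases and fail in others is unknown. Blockers anneal to organelle DNA and suppress its amplification, while a 3′ C3 spacer prevents their own extension.

For tomato galls, block both organelles and use V5–V7, which yields a higher bacterial share than blocked V1–V3, V3–V4 or V6–V8. For a new tissue, first sequence about three extracts and a blank using 799F/1193R without blockers, excising the bacterial band from a gel. If host reads stay high, block whichever organelles appear.

Design blockers that match your host's organelle rRNA genes exactly and bacteria poorly. They need not overlap a primer site. In wheat leaves, mid-amplicon designs work better, and one mitochondrial blocker suffices.

Add the blockers to the first PCR. One workable setup is a 25 µL high-fidelity reaction with 0.2 µM of each primer and 25 ng of DNA, followed by bead cleanup, size selection and indexing. Tune annealing temperature and blocker concentration, treating a five- to tenfold excess over primer as a starting guess. Keep one region and protocol throughout, because primer choice changes gall community profiles far more than blocking does.

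Results differ between labs: blockers enrich bacterial reads in tomato galls, wheat leaves and rice roots, but give no substantial gain in maize embryos. Modest bias from blocking is also possible. Check by sequencing the same extracts with and without blockers, confirming that the bacterial share rises and no taxa are consistently lost at equal bacterial depth. If blocking fails, redesign the blockers, sequence deeper or try a peptide nucleic acid clamp, which works well in wheat but poorly in maize embryos.

Budget at least D/f reads per sample, where D is the bacterial depth at which rarefaction curves flatten and f is your lowest bacterial fraction. For tomato galls, D is about 10,000, so a 10% bacterial share requires 100,000 reads.

Primers and size selection alone are enough wherever they leave few host reads. By default, pilot each new tissue that way, and add host-matched blockers when host reads stay high.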